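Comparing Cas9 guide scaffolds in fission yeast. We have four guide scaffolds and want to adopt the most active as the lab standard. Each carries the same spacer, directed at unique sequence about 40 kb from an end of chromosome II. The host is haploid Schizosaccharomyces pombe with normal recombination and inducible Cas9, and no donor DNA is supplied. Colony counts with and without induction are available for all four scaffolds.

Check the target's position before ranking these counts.

1. Look for essential genes between target and telomere. If there are none, search inward to the first essential gene for repeats shared with chromosome ends. Degradation can travel about 20 kb to such a repeat, which recombines to gain a new end. The target disappears, and nearly every cut cell may live.
2. Compare active and inactive Cas9 during the first hours by quantitative PCR across the target, normalized to an uncut locus. Rescue has been mapped at very few sites, so test yours. Efficient cutting with normal plating disqualifies the counts.
3. Retarget all scaffolds to an internal locus such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Confirm that cutting kills there.
4. Divide induced by uninduced colony-forming units, then by the same ratio for a strain lacking the target. The lowest value marks the most active scaffold.
5. Shorten induction if all four kill equally well, because saturation hides differences.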